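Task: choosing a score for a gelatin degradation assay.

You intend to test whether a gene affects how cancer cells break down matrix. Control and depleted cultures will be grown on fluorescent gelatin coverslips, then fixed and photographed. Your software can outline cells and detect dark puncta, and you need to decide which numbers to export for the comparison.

Puncta can lie on open gelatin as well as under cells, and the two counts need not move together. In a mouse melanoma line the distant count can change far more. Whether yours behaves this way needs checking.

If you export only under-cell or total puncta, you can miss or blur that change. Export the percentage of cells with underlying puncta, underlying puncta per degrading cell, and outside puncta ÷ (field area − thresholded cell area).

If little gelatin is exposed, replate more sparsely, keeping cell numbers and incubation times equal.

If puncta might be coating defects, score a cell-free coverslip identically.

If cultures differ in distant puncta, film them on the same gelatin. Faster movement in the culture with more puncta leaves travel as a confound. Matching speeds do not exclude footprints.

If you suspect secretion, first examine serum-free conditioned medium by zymography and immunoblot, loaded by cell count, then deplete the protease and rescore. Position alone is insufficient evidence.

Rely on under-cell scores alone only when distant puncta do not exceed the blank.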